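Two streams, one of diazonium salt and one of iodide, merge over graphite and coat it with a film nanometres thick. Slowing them thickens the film at first, then thins it, probably because lingering iodine traps the radicals that build it. The longer a liquid stays, the more its accumulated products matter.

**Exercise.**

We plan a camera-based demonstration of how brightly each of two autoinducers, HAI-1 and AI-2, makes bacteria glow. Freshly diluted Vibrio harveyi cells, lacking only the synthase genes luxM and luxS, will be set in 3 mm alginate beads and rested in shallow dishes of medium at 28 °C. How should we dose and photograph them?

**Solution.** Liquid inside a bead is renewed slowly, as in the sluggish channel. The lingering product is CAI-1, a signal that these cells still make. Unlike iodine, it should raise the output, so photographs of old beads may flatter HAI-1.

In mid-exponential liquid culture, HAI-1 alone can produce roughly 0.1% of AI-2's light, while doubling the effect of a little AI-2. Not every laboratory finds this, and beads need their own test. Prepare dishes with vehicle, with 5 µM of each signal separately, and with 0.1 µM AI-2 with and without 0.1 µM HAI-1. Photograph during early growth and again overnight. Before captioning any bright bead "HAI-1 alone", compare beads of a triple synthase mutant with and without supplied CAI-1.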